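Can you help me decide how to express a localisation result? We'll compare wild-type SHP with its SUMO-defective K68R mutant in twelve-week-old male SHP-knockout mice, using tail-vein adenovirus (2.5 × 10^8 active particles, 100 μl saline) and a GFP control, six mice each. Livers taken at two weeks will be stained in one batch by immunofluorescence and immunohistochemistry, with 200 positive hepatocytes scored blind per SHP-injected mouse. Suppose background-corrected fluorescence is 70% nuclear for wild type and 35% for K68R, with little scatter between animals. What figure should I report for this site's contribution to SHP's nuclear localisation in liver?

Let's put 70% and 35% on the board and check what we're comparing. These mice have no SHP of their own, so the specific signal comes from the version we delivered, and the GFP livers show us the staining background. Both SHP groups receive the same viral dose, so the effects of infection are shared.

We might worry that expression level shifts the distribution, for example if abundant protein saturates nuclear binding partners and spills into the cytoplasm. To explain a halving, though, the mutant would have to accumulate to a much higher level than wild type, consistently across animals. The dose is modest and matched, and we're measuring a fraction within positive cells, which largely removes differences in transduction efficiency. That makes this an unlikely explanation, and we can check it by plotting nuclear fraction against total intensity in the same images.

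We should also ask what the substitution removes. Arginine keeps the positive charge, so gross misfolding or loss of a basic patch is unlikely. It does prevent any other modification of that lysine along with SUMOylation. That would matter if we assigned the entire effect to SUMO, but our question concerns the site, which is what the mutant tests.

So we can report that K68R lowers the nuclear share of SHP from 70% to 35%, a drop of 35 percentage points and a relative reduction of (70 − 35)/70, or 50%. In words, about half of SHP's nuclear localisation in these reconstituted hepatocytes depends on an intact K68 SUMOylation site. We'd give both raw percentages alongside that figure, calculate the interval from the six mice per group, and use the immunohistochemistry as qualitative support.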